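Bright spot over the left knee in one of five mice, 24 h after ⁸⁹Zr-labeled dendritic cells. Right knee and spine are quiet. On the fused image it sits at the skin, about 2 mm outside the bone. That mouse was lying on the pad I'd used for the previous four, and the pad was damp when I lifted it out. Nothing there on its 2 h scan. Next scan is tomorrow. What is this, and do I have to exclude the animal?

It is most likely urine contamination from the damp pad, and you shouldn't need to exclude the mouse. The spot is on the skin, on one side only, and new since 2 h. Released zirconium taken up by bone would appear within the skeleton, usually in both knees and the spine.

Check it today if you can. Count the pad if you still have it, then wipe the knee with damp gauze and count that alongside a wipe from the other knee. Use the gamma counter, since a handheld monitor will be swamped by the activity in the mouse. A hot wipe settles it, although a clean one doesn't rule out activity dried into the fur. Wash the area with warm water and a little mild soap, wiping away from the body, then dry the mouse and keep it warm. Change the bedding and check the scanner bed too. With a 78 hour half-life, about 80% of anything you leave will still be there tomorrow.

Use a fresh pad for tomorrow's scan and position the leg a little differently. If the spot has gone or faded sharply, you have your answer. If it remains and moves with the skin, clip the fur and count the clippings. If it persists after that, look for a bite or scratch that could have attracted labeled cells, and count skin, bone and popliteal node separately at necropsy. The node lies behind the knee within the tissue, so it is a poor match for this spot, but it matters if you injected that footpad.

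For the 24 h data, keep the animal, leave the spot out of your regions, and record why. Drop only a left knee or popliteal measurement that it spills into. Look over the other four scans for fainter skin marks, especially the later ones. From now on, change the pad between mice, and a sheet of plastic film underneath will keep the bed clean.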